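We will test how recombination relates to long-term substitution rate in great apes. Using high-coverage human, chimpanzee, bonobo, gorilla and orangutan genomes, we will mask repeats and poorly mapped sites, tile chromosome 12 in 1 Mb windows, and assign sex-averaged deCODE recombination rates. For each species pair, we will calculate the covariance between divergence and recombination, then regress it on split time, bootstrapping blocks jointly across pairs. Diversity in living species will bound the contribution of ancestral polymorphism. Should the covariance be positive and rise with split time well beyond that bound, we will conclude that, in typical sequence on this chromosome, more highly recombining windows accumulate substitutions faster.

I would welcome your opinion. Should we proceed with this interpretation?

Your design separates two sources of covariance. Linked selection in an ancestor contributes an offset, whereas a difference in substitution rate contributes a term that grows with split time. Larger populations in the deeper ancestors could mimic some of that growth, and living diversity bounds this only approximately, but requiring a rise well beyond the bound gives reasonable protection. Joint bootstrapping handles the sampling noise that pairs share.

Using a human map for all species is tolerable because recombination is much better conserved at 1 Mb than at hotspots. The chromosome 12 inversions in Pan and gorilla may alter some local rates, but would more probably weaken the relationship than create it. Biased gene conversion does not undermine your wording either, since it produces real substitutions and you are not claiming that recombination is mutagenic.

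The harder part is the phrase "typical sequence". Covariance is sensitive to windows that are extreme in both variables, and great ape chromosome ends combine high recombination with elevated divergence and GC content. Of roughly 130 windows, perhaps 15 to 20 near the telomeres could supply most of the covariance, even with no relationship elsewhere. Their excess substitutions would accumulate with time and clear your polymorphism bound. Masking will not remove them, because the effect extends megabases into unique sequence, and most bootstrap samples will still include some of them.

I would proceed with one precaution: repeat the analysis without roughly the terminal 10 Mb at each end, recalculating the bound for the remaining windows. If the rise persists, your interpretation is well supported. If it collapses, conclude only that the highly recombining chromosome ends diverge faster. I am fairly sure the ends will inflate the slope, but unsure how much of it they will explain.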